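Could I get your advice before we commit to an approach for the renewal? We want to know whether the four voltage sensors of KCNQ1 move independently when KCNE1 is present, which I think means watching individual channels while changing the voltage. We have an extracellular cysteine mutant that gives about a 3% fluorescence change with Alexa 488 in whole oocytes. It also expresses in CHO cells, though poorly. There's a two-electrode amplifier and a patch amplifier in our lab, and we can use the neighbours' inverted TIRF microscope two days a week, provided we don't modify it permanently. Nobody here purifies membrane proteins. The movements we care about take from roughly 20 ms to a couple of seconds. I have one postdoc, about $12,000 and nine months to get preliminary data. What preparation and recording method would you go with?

I'd use two-electrode voltage-clamp fluorometry on intact oocytes, with linked subunits. You can test independence by altering one sensor and watching whether its neighbour responds. A 3% change would be lost in a single fluorophore's noise and bleaching.

Build tandem dimers with your cysteine in one subunit and an activation-shifting S4 mutation in the same subunit, the other, or neither. If mutating the unlabelled neighbour changes the fluorescence curve or kinetics, the sensors are coupled, directly or through the pore. First confirm that the unshifted dimer behaves like unlinked channels.

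Inject about 25 ng of cRNA plus 10 ng of KCNE1, wait three to five days, and label with 100 µM Alexa 488 maleimide for 30 minutes. Try five-second steps from -160 to +80 mV, 30 seconds apart.

Use the neighbours' microscope in epifluorescence, with a 20x objective, the dark pole down and a removable photodiode on a spare port. Allow roughly $4,000 for the detector, LED and chamber, and the rest for constructs and oocytes.

Spend three months cloning and validating, four recording and two analysing. Move to linked tetramers if assembly is ambiguous, and save CHO patching for supporting current measurements. Before cloning, read the Larsson and Fedida labs' KCNQ1 work to choose mutations and position your aim.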